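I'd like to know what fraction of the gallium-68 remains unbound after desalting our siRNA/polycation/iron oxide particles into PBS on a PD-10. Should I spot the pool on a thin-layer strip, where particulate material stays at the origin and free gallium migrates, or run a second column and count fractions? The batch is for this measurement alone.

You are purifying something held together by charge, and such material can clump in the process, probably because of the resin and the salt. Your pool may well contain micron-sized aggregates. In an animal these could inflate lung uptake, so an injectable batch would need 0.22 µm filtration and a dose based on the filtrate.

To mislead you, though, aggregation has to affect the readout. On your strip, bound gallium stays at the origin whether its particle is alone or in a cluster, and none of this batch will be injected. The free fraction reads the same either way.

Choose the strip, which is quicker and accounts for all the activity applied. Spot the mixed pool as it is, develop it, and divide the migrating counts by the total.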